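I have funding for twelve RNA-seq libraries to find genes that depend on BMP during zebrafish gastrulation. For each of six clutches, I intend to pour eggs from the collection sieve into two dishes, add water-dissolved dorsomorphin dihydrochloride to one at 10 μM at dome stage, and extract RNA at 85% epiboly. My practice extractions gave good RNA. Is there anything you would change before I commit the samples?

Take the chorions off before the drug goes in. Eggs straight from the sieve still have them, and enclosed embryos are reported to respond far less to this salt at 10 μM. Real BMP targets could then look unchanged, however deeply you sequence.

1. Around 3 hours after fertilization, put each clutch, including its future controls, in 0.5 mg/mL pronase. Stop as chorions begin collapsing and rinse three times with E3.
2. Keep the embryos underwater on thin 1% agarose, and handle them with a wide, fire-polished pipette.
3. At dome, place about 30 in 5 mL of E3 with 5 μL of either 10 mM stock or water.
4. Grow them in the dark at 28°C and harvest by morphological stage.
5. Before making libraries, confirm that spared treated siblings show elongation at early somite stages and tail defects the next day.

Restricted drug access is the likely explanation, but it is untested, and the observation comes from a single laboratory. Extra drug and water dishes of intact siblings would let you check the difference without spending any libraries.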